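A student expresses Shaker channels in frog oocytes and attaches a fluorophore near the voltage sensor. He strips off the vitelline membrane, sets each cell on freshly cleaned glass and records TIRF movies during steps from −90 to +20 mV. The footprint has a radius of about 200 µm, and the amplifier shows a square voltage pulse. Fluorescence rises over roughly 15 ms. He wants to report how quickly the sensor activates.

Reporting 15 ms as the activation time would credit the protein with a delay that may largely belong to membrane charging.

**1. Why does the square pulse offer no reassurance?**

The electrodes do not sense the voltage in the cleft beneath the cell. Bare membrane seals to glass and charges through a high resistance, with τ ≈ ρCa²/(6h). Take saline resistivity ρ as 0.8 Ω·m, capacitance per area C as 0.01 F/m² and contact radius a as 200 µm. A gap h of 5 nm gives about 10 ms, whereas 50 nm gives about 1 ms. Membrane folds lengthen both rough estimates.

**2. How should he prepare the surface?**

He must hold the membrane off the glass on a saline-filled cushion, inside the roughly 100 nm evanescent field. Albumin reduces adhesion but adds only a few nanometres. Large polyethylenimine (PEI) works, even though its positive charge suggests a glue.

First, clean coverslips in piranha solution, slowly adding three parts 30% hydrogen peroxide to seven parts concentrated sulfuric acid. This demands training, a fume hood and protective equipment. Exclude organics and never seal the vessel. Rinse copiously and store underwater.

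Just before use, dry one with nitrogen and attach a cured silicone chamber. Make saline with 96 mM NaCl, 2 mM KCl, 1 mM MgCl₂, 1.8 mM CaCl₂ and 20 mM HEPES, pH 7.4. Apply PEI of molecular weight 750,000 in this saline for 30 minutes, at about 8.6 mg/mL (200 mM, taken as monomer units). Rinse extensively with saline and leave filled. Shrink the oocyte hypertonically, peel it and lower it in.

**3. When can he trust the kinetics?**

He should compare underside di-8-ANEPPS responses on coated and bare glass. Charging must be several times faster than activation; otherwise, he should adjust the coating or shrink the footprint. Single molecules should remain visible, and their average should match the macroscopic signal. Cushion thickness and submillisecond clamping are unestablished, so fast rates need confirmation by cut-open fluorimetry.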